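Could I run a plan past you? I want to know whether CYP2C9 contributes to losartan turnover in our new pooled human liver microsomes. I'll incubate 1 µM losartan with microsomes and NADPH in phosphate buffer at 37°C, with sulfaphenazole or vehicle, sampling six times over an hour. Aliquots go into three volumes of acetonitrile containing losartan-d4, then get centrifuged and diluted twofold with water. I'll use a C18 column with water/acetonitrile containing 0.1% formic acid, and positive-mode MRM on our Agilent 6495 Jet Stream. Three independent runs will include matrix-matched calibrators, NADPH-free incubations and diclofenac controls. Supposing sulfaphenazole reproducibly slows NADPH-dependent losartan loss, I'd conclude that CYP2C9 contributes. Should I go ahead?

The instrument reports ions with losartan's selected precursor and fragment masses at its retention time, relative to the deuterated standard. Sulfaphenazole is present in only one arm and could suppress ionization, but losartan-d4 should elute almost with the analyte and experience nearly the same suppression. A constant proportional bias would also leave the fractional depletion rate unchanged.

Metabolites could contribute to the apparent parent signal. The carboxylic acid is 14 mass units heavier and is readily excluded. The aldehyde intermediate is two units lighter, so its chlorine-37 form could enter the losartan transition, but it should separate on C18. Any overlap would chiefly conceal loss in the vehicle arm, shrinking the inhibitor effect. Glucuronides could regenerate parent ions in the source, but should not form appreciably without added UDP-glucuronic acid. Losartan's natural isotope contribution to the d4 channel is roughly one percent or less and is also present in the calibrators.

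If CYP2C9 contributed nothing, losartan might still disappear through CYP3A4 metabolism, adsorption or chemical instability. The NADPH-free incubations account for the latter two, while sulfaphenazole at customary concentrations has little effect on CYP3A4. The inhibitor and vehicle curves should then match. Solvent inhibition is covered by the vehicle comparison, and diclofenac provides a check on CYP2C9 activity in this pool. Slow turnover could make a real contribution hard to detect, but that would weaken a negative result without explaining reproducible slowing.

None of these risks is likely to produce the proposed result falsely, so the experiment should go ahead as planned. Reproducible slowing of NADPH-dependent loss by sulfaphenazole would support, with high confidence, the conclusion that CYP2C9 contributes to turnover of 1 µM losartan in these microsomes.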